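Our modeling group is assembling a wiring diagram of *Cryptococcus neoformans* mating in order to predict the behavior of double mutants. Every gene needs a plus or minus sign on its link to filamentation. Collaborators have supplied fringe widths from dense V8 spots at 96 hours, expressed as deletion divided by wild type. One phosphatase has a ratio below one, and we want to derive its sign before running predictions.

Assigning a plus now could invert predictions that depend on this link. Fringe width reflects both growth rate and duration. Removing a repressor can advance onset to about 8 hours, yet may also end the response sooner. Either sign can therefore yield a ratio below one.

To separate them, thinly spread diluted, count-matched crosses on V8 slides and calculate F = filaments ÷ microcolonies in sparse interior fields near 8, 18 and 44 hours. Earlier mutant onset with higher F gives minus, and the converse supports plus. The mechanism is unproven and laboratories' findings conflict, so verify the sign by overexpression.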